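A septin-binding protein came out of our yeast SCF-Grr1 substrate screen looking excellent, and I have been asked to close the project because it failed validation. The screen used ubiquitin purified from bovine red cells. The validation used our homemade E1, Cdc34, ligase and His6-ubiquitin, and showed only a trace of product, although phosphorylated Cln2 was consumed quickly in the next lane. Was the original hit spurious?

I notice that the ubiquitin changed between experiments, from untagged to His6. That tag can stifle modification of particular substrates, so healthy Cln2 conversion cannot clear it.

I'll give the candidate and Cln2 each form at the same concentration, with identical enzymes, and follow early ligase-dependent disappearance of their unmodified bands. Rescue of the candidate alone would mean the validation was biased and needs repeating untagged. Similar improvement in both would implicate the stock or tag generally. No improvement sends me to folding, binding, priming and E2 choice. This effect is sparsely documented, so the tubes must decide.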